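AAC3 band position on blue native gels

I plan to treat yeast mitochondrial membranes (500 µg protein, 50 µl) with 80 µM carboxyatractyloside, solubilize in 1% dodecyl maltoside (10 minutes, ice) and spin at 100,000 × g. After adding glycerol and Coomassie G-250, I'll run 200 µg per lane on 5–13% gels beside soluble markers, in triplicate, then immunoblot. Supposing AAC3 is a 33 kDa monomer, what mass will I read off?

I start with what the ladder measures. Soluble markers are compact particles made almost entirely of protein, so their size tracks their polypeptide mass. Blue native sizing also works tolerably for large respiratory complexes, where the belt of detergent, lipid and dye is a modest share of the whole. AAC3 is small and mostly buried in the membrane, so its belt can outweigh the protein. Carboxyatractyloside keeps it folded but adds less than 1 kDa.

I first consider bound detergent and Coomassie. Even if dye replaces much of the dodecyl maltoside, the hydrophobic surface has to remain covered. That alone could roughly double the apparent mass, to 60–70 kDa.

Then I ask how much lipid comes along. There is 500 µg of protein in 50 µl, and 1% detergent in that volume is also 500 µg, so I have only one gram of detergent per gram of protein. That is lean for stripping membranes. The spin removes insoluble material but leaves dissolved lipid, and there is no purification afterwards. I would expect the carrier to keep its tightly bound cardiolipin and travel in a lipid-rich mixed micelle, especially at 200 µg per lane. A few dozen phospholipids would add roughly 20–40 kDa, with further detergent and dye accompanying them. That is as large as the protein itself or larger, and the markers have nothing comparable to cancel it.

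I would therefore expect to read roughly 120 kDa, with perhaps 100–150 kDa as a plausible range, even though AAC3 is a 33 kDa monomer. The band could be sharp and reproducible and still be mistaken for a trimer or tetramer. I would run a series with more detergent per unit protein, expecting the band to slide towards roughly 60–70 kDa as lipid is diluted away. To establish subunit number, I would use co-purification of differently tagged carriers or SEC-MALS with correction for the micelle.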